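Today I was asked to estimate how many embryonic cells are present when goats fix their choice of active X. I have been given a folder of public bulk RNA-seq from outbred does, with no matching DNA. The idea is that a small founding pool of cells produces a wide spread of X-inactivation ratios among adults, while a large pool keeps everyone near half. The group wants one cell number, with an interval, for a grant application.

Before computing any variance, I need to screen each doe on the two autosomes nearest in length to her X, and remove her if either folded estimate is 0.60 or greater. Under simple binomial sampling, N = 0.25 / mean[(μ − 0.5)²], where μ is each doe's ratio. A sample at 0.75 therefore contributes twenty-five times as much as one at 0.55. Some public libraries are lopsided on autosomes too, perhaps through pooling or chimerism, though the cause is unsettled. Keeping even a few would inflate the variance and make N too small, however clean their X fits looked.

That gives me this order of work.

1. I will call SNPs identically on all three chromosomes, correct mapping bias, insist on ten reads per allele and choose the best-covered SNP in each gene. Sites with an average reference fraction outside 0.40–0.60 across does will go.

2. I will mask pseudoautosomal and escape regions, finding them as megabase bins that average below roughly 0.65 in does provisionally at 0.70 or more. If few are skewed, I will relax both cutoffs downward.

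3. Wherever a chromosome retains ten SNPs, I will set x = max(r, 1 − r) for each reference fraction r and find the maximum-likelihood μ, between 0.5 and 1, under Normal(x; μ, σ) + Normal(x; 1 − μ, σ).

4. I will plot the three estimates pairwise, make sure ordinary goat autosomes sit at 0.50–0.60, and apply the exclusion. One bad autosome is enough, since whatever affects it might affect the X.

5. Only then will I treat the surviving X values as cell fractions, calculate N and bootstrap over does for the interval.

The application should call N approximate. Ratios under 0.60 are hard to tell from balance, and my screen cannot catch artifacts confined to the X. I will also miss almost completely skewed does, whose heterozygous sites look homozygous in RNA, and that pushes N upward.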